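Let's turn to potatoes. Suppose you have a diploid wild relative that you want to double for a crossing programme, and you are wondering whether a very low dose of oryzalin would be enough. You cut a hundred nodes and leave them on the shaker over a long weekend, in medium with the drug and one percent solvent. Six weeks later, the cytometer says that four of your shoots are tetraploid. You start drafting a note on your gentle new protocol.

But how many would you have got with the oryzalin left out? You can't assume none. Shaking in liquid with solvent can give tetraploids and mixoploids by itself, even from axillary buds. We know little about how often, but it could explain all four.

So set up both groups together, a hundred nodes each, identical except for the drug. Put one shoot per survivor through the cytometer, controls included. Subtract control yield from treated yield, and compare the counts with Fisher's exact test. Your gentle dose earns credit only if it clearly beats that control.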